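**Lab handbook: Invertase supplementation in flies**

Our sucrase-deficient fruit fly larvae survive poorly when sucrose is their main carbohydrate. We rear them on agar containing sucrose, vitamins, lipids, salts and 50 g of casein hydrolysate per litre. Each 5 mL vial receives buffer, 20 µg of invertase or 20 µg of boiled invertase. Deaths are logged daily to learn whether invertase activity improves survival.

1. Check the diet, because boiled enzyme can itself nourish animals that cannot extract protein from their food. Each vial already supplies 250 mg of predigested protein, so another 20 µg is negligible.
2. Keep the three usual groups and size them for the full expected rescue, because boiled enzyme should behave like buffer.
3. Assay both enzyme preparations, because the comparison requires that only one is active.
4. Compare active enzyme with each control in a Cox model clustered by vial, because vial mates share conditions. Read improvement over both as a benefit of activity.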